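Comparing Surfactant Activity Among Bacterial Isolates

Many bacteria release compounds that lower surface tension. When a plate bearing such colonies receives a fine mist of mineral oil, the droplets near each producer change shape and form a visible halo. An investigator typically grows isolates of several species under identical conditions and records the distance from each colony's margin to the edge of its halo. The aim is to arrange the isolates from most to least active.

That distance reflects transport as well as activity. A mobile surfactant can produce a broad halo, whereas one that lingers by the colony is underrated in every replicate. Among staphylococci, differences in the solubility of phenol-soluble modulins are the likely, though unproven, cause. Because the usual size of the error is unknown, every isolate should also undergo a drop-spreading assay, which does not depend on migration over agar.

A colony from a parallel, unsprayed plate is vortexed for 10 seconds in 500 µL of sterile water. A 20 µL portion is set on flat Parafilm and photographed one minute later. The more active the extract, the wider the drop. Water and 1% SDS serve as negative and positive controls.

The isolates are then ranked by each assay, preferably from three or more independent cultures. Strong spreading with a small halo suggests retained surfactant, while the reverse suggests loss into the agar or a dilute extract. Such isolates are retested and their two values reported separately. Neither value is a peptide concentration.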